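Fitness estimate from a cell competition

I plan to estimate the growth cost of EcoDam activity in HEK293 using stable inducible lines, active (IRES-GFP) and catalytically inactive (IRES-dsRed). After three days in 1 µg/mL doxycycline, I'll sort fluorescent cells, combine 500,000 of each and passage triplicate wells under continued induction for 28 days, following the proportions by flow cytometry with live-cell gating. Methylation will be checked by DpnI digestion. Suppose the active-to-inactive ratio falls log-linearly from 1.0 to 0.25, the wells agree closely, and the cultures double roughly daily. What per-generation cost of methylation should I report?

A fourfold fall means the active cells lose two doublings in about 28. If blaming methylation proved wrong despite agreeing wells and good DpnI digestion, I would look first at the reporters, since neither check separates colour from enzyme activity.

To explain the whole decline, GFP would have to slow growth about 7% more than dsRed does. That seems unlikely with both expressed downstream of an IRES. If anything, aggregation-prone dsRed tends to be the greater burden, which would make my estimate somewhat low. A colour swap would refine the number, but I don't expect it to erase the effect.

Could active cells be silencing their cassette and disappearing from the green gate? Three quarters would need to go dark to mimic this result, leaving an obvious nonfluorescent population in my flow data. Escape from methylation among cells that stay green would tend to flatten the curve, whereas mine remains log-linear.

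I would report a selection coefficient of ln(0.25)/28, or about −0.05, meaning a cost of roughly 5% per generation relative to inactive EcoDam, assuming one generation daily. That equals about 7% fewer net doublings per day and includes both slower division and any extra death.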